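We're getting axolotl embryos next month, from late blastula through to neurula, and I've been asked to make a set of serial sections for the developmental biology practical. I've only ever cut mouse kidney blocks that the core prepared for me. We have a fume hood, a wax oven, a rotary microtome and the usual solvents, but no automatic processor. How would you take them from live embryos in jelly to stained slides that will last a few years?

I'd use Bouin's and process by hand through butanol, which is gentle on crumbly yolk. Practise on spares first.

Remove the jelly and capsule with watchmaker's forceps. Fix overnight in 20 volumes of Bouin's in the hood, then peel off the vitelline membrane and wash in several changes of 70% ethanol. Never let Bouin's dry out, as dry picric acid is explosive. Buffered formalin for 24 to 48 hours also works, though the yolk tends to crumble more.

Give an hour each in 80% ethanol, 95% ethanol and 1:1 ethanol and n-butanol, then three two-hour changes of butanol (one can run overnight). Follow with an hour in 1:1 butanol and wax, then three one-hour waxes at 58 to 60°C. Orient with a warm needle, sagittally for gastrulae and transversely for neurulae.

Cut slowly at 8 to 10 µm. If the yolk shatters, soak the block face in water for 30 minutes, and if centres are soft, reinfiltrate. If you use xylene instead of butanol, compare short and overnight clearing on fully dehydrated spares. Yolky Xenopus embryos can cut better after 12 to 16 hours, though that may not hold for axolotl or Bouin's. Lay ribbons in order on water on charged slides, spread at 40°C, drain and dry for two days at 37°C.

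Dewax, rehydrate and stain in Mayer's haematoxylin for five minutes. Blue, then give just 15 to 30 seconds of eosin, which yolk takes up greedily. Dehydrate, clear and mount in DPX. Stored dark, they'll last many years.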